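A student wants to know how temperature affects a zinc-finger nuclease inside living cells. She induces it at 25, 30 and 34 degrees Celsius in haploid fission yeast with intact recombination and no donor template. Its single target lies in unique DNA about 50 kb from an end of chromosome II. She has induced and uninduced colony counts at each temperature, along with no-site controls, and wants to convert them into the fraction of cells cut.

Let c be the fraction of cells with a lasting break and r the fraction of those that still form colonies. Induced over uninduced colonies, normalized to the no-site control, gives

S = (1 − c) + cr = 1 − c(1 − r).

The obvious estimate, c = 1 − S, requires r near zero. With no essential gene distal to the cut, however, the tip can be lost while degradation runs roughly 20 kb inward to a repeat that recombines to acquire a new end. Then r can approach one, and S stays near one whatever c is.

One solution makes r small. Move the target between essential genes, away from flanking direct repeats, as at lys1, and verify killing.

The other counts healed cells. With a marker distal to the cut, the fraction of colonies lacking it is L = cr/S, which approaches c as r approaches one. Induce without marker selection, recover on noninducing medium, replica-plate and subtract uninduced background. Confirm loss by PCR to exclude silencing.

This estimate rests on mechanism, and rescue is mapped at only one end. Validate it at each temperature by early quantitative PCR across the site, normalized to an uncut locus.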